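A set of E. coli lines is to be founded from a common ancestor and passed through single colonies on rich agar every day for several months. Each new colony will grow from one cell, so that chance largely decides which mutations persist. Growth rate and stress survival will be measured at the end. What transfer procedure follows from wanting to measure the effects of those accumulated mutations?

Each transfer involves two draws: a colony from the plate, and a cell from that colony. Choosing a colony at random settles only the first.

For the second, divide the colony into regions. Let region i hold a fraction wᵢ of the cells, and let a variant have frequency pᵢ there. Its frequency in the colony is Σwᵢpᵢ. If a pick takes a fraction qᵢ of its cells from region i, the variant's expected frequency in the sample is Σqᵢpᵢ. The discrepancy is Σ(qᵢ − wᵢ)pᵢ. A single-cell bottleneck cannot cancel it, because the next founder comes from that sample.

Position would be irrelevant if all regions gave equivalent descendants. However, in E. coli MG1655 on LB at 37 °C, months of large daily center picks yield slower-growing, more heat- and ethanol-tolerant lines than edge picks. With other strains or media, control position without presuming that outcome.

The discrepancy vanishes for any set of pᵢ when qᵢ = wᵢ, which is what mixing the whole colony achieves. This holds whether the regions differ through selection or through mutation, a question that is unsettled. Mixing leaves untouched what happens during colony growth, and in simulations even random whole-colony sampling over-represents beneficial mutations. It gives a standardized sample, with growth rates expected between those of edge and center lines.

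Age must also be fixed, since between 8 and 24 h, transferring older colonies costs more growth rate per transfer on average. The procedure follows:

1. Start all lines from one colony, and freeze the ancestor.
2. Mark plates before spreading, and select the colony closest to the mark.
3. Collect it at the same age every time.
4. Suspend all of it in PBS, mix well, dilute, and plate for single colonies.
5. Repeat, storing stocks in 25% glycerol at −80 °C every 50 transfers.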